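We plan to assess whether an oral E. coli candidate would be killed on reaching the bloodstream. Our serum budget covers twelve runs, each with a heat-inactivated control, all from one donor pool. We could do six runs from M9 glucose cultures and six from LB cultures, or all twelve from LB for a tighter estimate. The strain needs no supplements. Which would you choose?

Most people would worry about differences between donors, but your single pool keeps those out of the comparison.

What matters more is that conveniently raised material will speak for material raised elsewhere. Organisms retain adjustments to their recent surroundings, and repeating a test doesn't average those away. Cereal breeders find that freezing tests on newly hardened leaves predict winter survival poorly, while late-winter leaves do better, possibly because their membranes first need real frosts.

Your flask is standing in for the intestine, much as the early leaf does for an overwintering plant. Twelve LB runs could give you a very precise underestimate of survival, and clear a strain that deserves further scrutiny.

Take the split design. It is known, though unexplained, that a probiotic E. coli can be killed after growth in LB and multiply in serum after growth in M9 glucose. Start paired cultures on six separate days from washed starters, using 0.4% glucose in the M9 and no yeast extract, casamino acids or added iron. Match growth phase, wash twice, and assay without recovery in broth. Report both conditions and base the decision on the higher survival. Cells taken directly from mouse feces have resembled minimal-medium cultures, but only a few strains support this. If your media disagree, spend your next serum on uncultured fecal cells from mice colonized with the candidate alone.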